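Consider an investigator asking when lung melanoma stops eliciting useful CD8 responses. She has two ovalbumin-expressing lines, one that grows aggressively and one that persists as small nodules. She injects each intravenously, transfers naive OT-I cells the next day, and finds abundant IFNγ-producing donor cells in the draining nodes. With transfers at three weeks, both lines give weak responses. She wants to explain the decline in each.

A quick interpretation would wrongly assume that both tumors initially prime well, then blame invasion for one decline and antigen shortage for the other. The next-day response is the exception, probably caused by dying injected cells activating antigen-presenting cells. Within about a week, small nodules can still activate naive cells in tumor-free nodes while yielding few IFNγ producers. Progressive growth is not required.

To distinguish these explanations, transfer cells on days 1, 7 and 14 with both lines, including unchallenged recipients. Treat day 1 as a positive control. Stain CD69 at 24 hours, before it fades. In parallel animals, assess dye dilution and IFNγ five days after transfer, restimulating with peptide for five hours. Test nodes at transfer and harvest by tumor-transcript qPCR, setting the threshold from unchallenged nodes and confirming by culture.

Normal CD69 and division argue against antigen shortage. If IFNγ remains low in clear nodes draining the stable line, the defect needs neither invasion nor progression. The evidence is narrow and laboratories differ, so verify this pattern for your own antigen and tumor site.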